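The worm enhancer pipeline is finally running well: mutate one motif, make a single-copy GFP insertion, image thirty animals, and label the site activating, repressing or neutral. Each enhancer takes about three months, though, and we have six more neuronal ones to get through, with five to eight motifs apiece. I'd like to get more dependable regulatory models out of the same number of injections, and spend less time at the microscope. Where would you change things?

I'd change which constructs you inject. Single mutations make redundant sites look neutral, so spend the same injections on combinations. For each enhancer, build wild type, an all-motif mutant and about four to six constructs that remove groups, starting with all sites for the same factor. Reserve two injections for resolving the important group and testing a prediction the model hasn't seen. Keep singles where you expect one essential site, but if one goes dark, use a reserved injection to mutate it together with seemingly neutral or weakly activating motifs, favouring those for repressors present in the same neurons. Restored GFP suggests that the site blocks a repressor, whose own sites do little when mutated alone. How common this is remains unclear, and without rescue, activation is still the working model.

Next, replace the three labels with fluorescence measured per neuron. Use nuclear GFP in a landing strain carrying a red marker for the relevant neurons, which gives you automatic segmentation and a reference even when GFP disappears. Keep a wider view for ectopic expression.

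Resample your existing data to see whether 10 to 15 animals give the same answers as thirty. If so, image that many from each of two independent insertions on separate days, with synchronised stages, fixed settings and wild type in every session. Mount them together and collect stacks from saved positions, keeping thirty for subtle or partially penetrant effects.

Order all six enhancers' constructs by synthesis now and overlap the rounds. If insertion is the bottleneck, recombinase-mediated cassette exchange is worth adopting. Finally, check each model's key prediction by editing the endogenous site or depleting its factor.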